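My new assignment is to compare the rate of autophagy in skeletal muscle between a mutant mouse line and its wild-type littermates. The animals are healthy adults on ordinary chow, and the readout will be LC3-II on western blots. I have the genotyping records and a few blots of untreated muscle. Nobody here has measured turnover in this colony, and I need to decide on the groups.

Untreated levels confound production with clearance, so I need each genotype's mean LC3-II after colchicine minus its mean after vehicle. Two days at 0.4 mg/kg/day intraperitoneally usually produces a rise without fasting. Since that hasn't held in every lab, I'll confirm it in our fed wild types first. Otherwise, a failed assay could pass for equal flux.

If they respond, fed groups will do. If they don't, or we want induced flux, I'll add approved, monitored arms fasted as briefly as possible during treatment. I won't increase the dose, given that 0.6 mg/kg can kill.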